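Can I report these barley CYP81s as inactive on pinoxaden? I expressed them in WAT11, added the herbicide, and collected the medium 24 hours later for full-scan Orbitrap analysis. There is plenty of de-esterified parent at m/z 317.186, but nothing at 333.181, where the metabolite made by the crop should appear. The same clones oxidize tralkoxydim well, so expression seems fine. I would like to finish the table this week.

First reopen your files and extract m/z 347.160. That is the carboxylic acid, 29.974 Da above your parent, and it is the product to expect at 24 hours. Check 331.165 for the aldehyde too.

The crop metabolite is a benzylic alcohol. In culture it can exchange with the aldehyde, but conversion to acid is effectively one-way, so you may see no alcohol despite yeast's reductases. Look closely, because the acid peak can be a hundredth of your hydroxy-tralkoxydim peak or less. Accept it only if it exceeds the empty-vector signal and fragmentation or a standard confirms it.

If all three product ions are absent, try microsomes before writing "inactive." Tralkoxydim shows that the enzymes function, but cells can handle an easy substrate and still miss another. Microsomes can miss activity too, so you need both negatives.

The evidence for the acid comes from one strain and time point, and which enzyme finishes the oxidation is unsettled. You can look for transient alcohol at 1, 3 and 6 hours, and feed the alcohol to empty-vector yeast to test the host's contribution.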